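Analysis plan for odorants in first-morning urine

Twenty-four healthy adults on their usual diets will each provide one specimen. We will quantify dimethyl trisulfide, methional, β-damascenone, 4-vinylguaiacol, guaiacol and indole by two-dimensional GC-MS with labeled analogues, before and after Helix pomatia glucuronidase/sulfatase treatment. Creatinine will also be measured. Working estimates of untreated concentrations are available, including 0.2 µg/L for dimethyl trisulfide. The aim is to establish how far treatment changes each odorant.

The customary approach enlarges spikes only for compounds expected to form conjugates. It underestimates treated dimethyl trisulfide, methional and damascenone by an order of magnitude or more, leaving them outside calibration. We will therefore size every spike by its empirical increase.

Separate mixtures will serve the two arms. Initial multipliers will be approximately 15 for dimethyl trisulfide, 10 for methional, 30 for damascenone, 25 for 4-vinylguaiacol and 600 for guaiacol and indole. Spike mass will equal estimated untreated concentration × urine volume, times the multiplier in the treated arm. Dimethyl trisulfide thus requires 0.2 ng/mL × 50 mL = 10 ng untreated, and 0.2 ng/mL × 10 mL × 15 = 30 ng treated.

The untreated arm will use 50 mL of fresh urine. The treated arm will use 10 mL of urine, 10 mL of acetate buffer and 0.2 mL of enzyme at no less than 100,000 units/mL, incubated for 15 hours at pH 5 and 37 °C. Standards will go in afterward, as the multipliers assume. Both arms will undergo 30 minutes of stirring with dichloromethane, followed by solvent-assisted flavor evaporation.

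Curves will cover analyte-to-standard ratios of 1:5 through 5:1. Because the multipliers are weakly established, especially for damascenone and 4-vinylguaiacol, several unpooled specimens will be run first to tune spikes toward equality. Wide differences between donors are expected, and out-of-range specimens will be repeated with revised spikes. Any change of enzyme, conditions, diet or population will require new multipliers.

Peak purity will be reassessed in treated extracts, where coelution can mask trace targets. Unexpected increases will prompt three controls: enzyme-free urine for aging, enzyme in buffered water for reagent background, and treated urine with azide for bacterial activity.

Results will be normalized to creatinine. Increases in damascenone and the sulfur compounds will be reported as material released or formed during treatment, without assigning them to glucuronides.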